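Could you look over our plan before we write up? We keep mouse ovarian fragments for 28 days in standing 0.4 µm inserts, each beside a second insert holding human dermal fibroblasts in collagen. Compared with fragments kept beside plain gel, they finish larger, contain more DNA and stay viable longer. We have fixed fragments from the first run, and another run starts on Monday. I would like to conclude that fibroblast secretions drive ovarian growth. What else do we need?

Most people would start with a proliferation stain, but that cannot tell you whose cells are dividing. Fibroblasts can reach a neighboring standing insert within about three weeks and coat healthy tissue, adding size and DNA. The evidence is qualitative and other labs' results are mixed, so check your own system.

Your priority is to stain the fixed fragments, surface layers included, for a human-specific nuclear marker. Use fibroblast gel and unexposed ovary as positive and negative controls.

On Monday, add wells pairing fibroblast gel with an empty insert. Cells there demonstrate crossover, although a clean blank cannot clear the other wells. Inspect floors, walls and fragments weekly, noting whether the benefit precedes any arrivals. At harvest, photograph before rinsing, stain the floor and both membrane faces for nuclei, and repeat the human stain.

Report the fraction of wells affected, and analyze with and without them. If cells cross, try hanging inserts and recheck. Also test whether filtered conditioned medium reproduces the benefit. Until separation is verified, write that co-culture improved the outcome and contact was not excluded.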